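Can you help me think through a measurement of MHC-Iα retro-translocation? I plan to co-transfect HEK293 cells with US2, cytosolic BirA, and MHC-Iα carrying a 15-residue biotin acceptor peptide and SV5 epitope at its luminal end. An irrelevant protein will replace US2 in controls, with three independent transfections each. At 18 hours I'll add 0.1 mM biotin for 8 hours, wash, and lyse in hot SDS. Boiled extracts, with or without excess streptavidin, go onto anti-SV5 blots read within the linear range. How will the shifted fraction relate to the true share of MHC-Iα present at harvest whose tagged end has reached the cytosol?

Let's draw the ER membrane with the tag on one side and BirA on the other. Could BirA label a tag that is still inside? It has no signal sequence, cannot cross the membrane, and must bind the acceptor peptide directly. To mislead us, it would have to enter the ER in quantity or keep working after lysis. The first is implausible and hot SDS prevents the second. Our control without US2 also shows the combined background from such labelling, failed ER import and ordinary turnover.

Now we ask whether exposed tags can go uncounted. With abundant BirA and 0.1 mM biotin, labelling should be fast relative to eight hours, and molecules already in the cytosol when we add biotin can be labelled too. We would miss those that have only just emerged or whose tags are buried, probably a modest share. Molecules already degraded vanish from both numerator and denominator, so they don't bias a question about what is present at harvest.

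Finally, we need every biotinylated molecule to shift. Streptavidin binding survives SDS electrophoresis provided we add it after boiling and cooling and don't reheat. Leftover free biotin could compete, but washing and excess streptavidin address that, and an unchanged shift with twice the streptavidin would confirm it.

So shifted signal divided by shifted plus unshifted signal should approximate the true share well, erring slightly low, and should be clearly higher with US2. It includes partly extracted molecules whose tagged end is exposed. It will be smaller than the cumulative share ever retro-translocated, because the proteasome continually removes those molecules.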